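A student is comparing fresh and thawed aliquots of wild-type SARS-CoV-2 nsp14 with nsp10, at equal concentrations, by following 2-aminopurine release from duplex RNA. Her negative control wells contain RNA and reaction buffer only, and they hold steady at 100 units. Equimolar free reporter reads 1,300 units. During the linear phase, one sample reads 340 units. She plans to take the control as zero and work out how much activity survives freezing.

1. When can a negative control give a false zero?

It can when it contains a mutant presumed dead, such as D90A/E92A. Reports on that mutant conflict, so anyone using it should test it with and without nsp10, alongside nsp10 alone.

2. Does that concern apply here?

It does not. Her control contains no enzyme and stays flat, so it is a valid zero.

3. How should she proceed?

She should continue as planned. Conversion is (340 − 100)/(1,300 − 100), or 20%. Dividing the thawed aliquot's linear slope by the fresh aliquot's gives the surviving activity.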